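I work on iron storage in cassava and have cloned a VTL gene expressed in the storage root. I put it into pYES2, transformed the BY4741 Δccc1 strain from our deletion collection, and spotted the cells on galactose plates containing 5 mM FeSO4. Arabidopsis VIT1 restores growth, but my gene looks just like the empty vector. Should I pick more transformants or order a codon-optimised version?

Before doing either, move your existing plasmid into DY150 Δccc1. A plant VTL can restore some growth in this W303 derivative while giving no rescue in BY4741. Extra transformants would all share your present background, and success with VIT1 does not show that weaker activity is detectable.

Request the mutant together with its parent. Transform the mutant separately with the cassava construct, empty vector, VIT1 and, if available, a VTL known to complement. Give the parent empty vector. Spot fivefold dilutions on synthetic galactose medium lacking uracil, with and without 5 mM FeSO4. Everything should grow without added iron, while high iron should suppress the empty-vector mutant and spare the positive controls. Look for improvement over that mutant, even if it falls short of wild type.

The evidence for this strain effect is limited, so run your BY4741 set alongside to see whether it applies to your gene. For now, record the result as inconclusive. If DY150 also gives nothing, lower the iron and examine protein accumulation and localisation.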